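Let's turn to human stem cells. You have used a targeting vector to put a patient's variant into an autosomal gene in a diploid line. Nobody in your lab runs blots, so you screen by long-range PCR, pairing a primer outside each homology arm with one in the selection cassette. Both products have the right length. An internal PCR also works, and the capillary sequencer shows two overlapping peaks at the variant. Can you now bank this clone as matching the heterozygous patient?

You need one more measurement, because nothing so far has counted copies. Each PCR describes only the DNA between its primers, just as a Southern band describes only the DNA between two restriction sites. Targeting can duplicate a much longer stretch, leaving an engineered copy and a normal copy in tandem. Your junctions would still be perfect. And the normal peak? The other chromosome supplies that regardless, and peak heights are too rough for counting.

You cannot breed that chromosome away in a dish, so measure dosage. Run digital PCR on the clone and its parental line, using a target near the variant that both versions share and a stable reference elsewhere. Divide the clone's target-to-reference ratio by the parent's, then multiply by two.

True replacement gives two copies, and allele-specific probes will read one normal to one mutant. A retained copy gives three, reading two to one, and calls for genome sequencing. We don't know how often this happens, so count before you label the vials.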